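Seeing bacteria die out while their DNA-mobilising enzyme is switched off, a hasty reader would acquit the enzyme. Yet weaker versions let the strain persist. The switch probably leaks enough of the hyperactive version to wreck the plasmid or essential genes.

Equally, yeast's protein-shredding proteasome stays assembled under challenge when one fastening tail, Rpt2's, loses its last residue. The tail seems dispensable until all three docking residues go, possibly because two can still hold. Both misreadings confuse reduced function with none.

**Exercise**

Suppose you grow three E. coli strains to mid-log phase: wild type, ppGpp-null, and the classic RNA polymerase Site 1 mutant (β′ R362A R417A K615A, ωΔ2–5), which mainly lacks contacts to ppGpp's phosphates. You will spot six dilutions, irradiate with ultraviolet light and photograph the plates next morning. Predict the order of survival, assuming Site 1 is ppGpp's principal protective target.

**Solution**

Only part of the binding site has been removed. Its guanine pocket corresponds to the two remaining tail residues, and any lingering binding to the leaked enzyme. That explanation is unproven, but the order is known: wild type survives best, then the classic mutant, with ppGpp-null well behind. The gap falsely suggests that other targets dominate.

To see the contribution that this allele conceals, remove base recognition with β′ K615A I619A D622A Q623A, leaving ω intact. Survival then falls almost to the null's level. Compare across doses, and establish that purified elongation complexes have lost ppGpp binding before attributing any mild phenotype to redundancy.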